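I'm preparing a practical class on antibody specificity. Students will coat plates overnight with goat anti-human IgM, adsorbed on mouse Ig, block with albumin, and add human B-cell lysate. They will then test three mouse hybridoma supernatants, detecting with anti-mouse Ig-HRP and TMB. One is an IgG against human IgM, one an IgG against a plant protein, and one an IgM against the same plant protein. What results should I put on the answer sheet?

Before writing it, notice that one of your negatives is the mouse equivalent of the very thing being captured. Reagents raised against a protein often recognise its counterpart in other species, and cleaning them up removes only what the cleaning material can bind. Whatever reactivity survives can attach a sample straight to the plate.

Your specific IgG should be positive and your irrelevant IgG negative. The irrelevant IgM, though, may be strongly positive, and students would conclude that it recognises something human. The probable reason is that mouse Ig adsorbents are mostly IgG, and leave behind antibodies to epitopes common to human and mouse μ chains. The evidence is limited and antisera differ, so I can't promise what yours will do.

Adsorbed anti-human IgM can still capture mouse IgM, so colour with your conjugate may reveal only an antibody's class. Run all three supernatants beforehand with and without lysate, and with and without the coat. An IgM signal that needs the coat but no lysate indicates cross-capture. Give the class a parallel plate with protein G-HRP, which detects neither species' IgM, and coat it with F(ab')2 anti-human IgM, or protein G will bind the goat antibody in every well. On that plate, the expected answer is that only the specific IgG rises above background.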